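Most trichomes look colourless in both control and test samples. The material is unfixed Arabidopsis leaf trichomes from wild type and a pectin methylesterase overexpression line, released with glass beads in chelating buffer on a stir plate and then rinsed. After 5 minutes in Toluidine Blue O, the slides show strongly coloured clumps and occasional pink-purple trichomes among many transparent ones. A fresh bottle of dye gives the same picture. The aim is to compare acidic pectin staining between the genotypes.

The most likely cause is too short an incubation for stirred material. These trichomes need around an hour to develop the colour that vortexed ones reach in minutes, probably because they are less damaged and so less permeable.

To correct it, repeat the stain with 20 µL of suspension plus 20 µL of 0.02% dye, and leave the capped tube in darkness for 60 minutes at room temperature. Use equally stirred samples of both genotypes, and run a vortexed control. Expect even or speckled pink-purple staining, and report it as a share of all whole trichomes.

The exact time required is not well established. Confirm it by sampling both genotypes at 5, 30, 60 and 120 minutes, and use a common time beyond which neither improves. If paleness persists, extend the incubation and cross-check with Ruthenium Red before suspecting extraction by the chelator.

Do not score only the coloured cells or broken ends, as this may compare damage. Ignore the clumps, which are probably leaf debris. Removing them on a sucrose gradient will not speed up staining.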